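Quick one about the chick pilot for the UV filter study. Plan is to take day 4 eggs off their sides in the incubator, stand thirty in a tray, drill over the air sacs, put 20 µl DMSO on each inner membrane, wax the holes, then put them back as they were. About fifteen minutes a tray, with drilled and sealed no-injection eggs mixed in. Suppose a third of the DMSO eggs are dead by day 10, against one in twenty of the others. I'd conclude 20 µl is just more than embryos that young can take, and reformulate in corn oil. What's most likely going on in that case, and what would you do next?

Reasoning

A third dead against one in twenty would point to the injection, since the drilled controls share the cooling, handling and wax. Contamination is possible, but neat DMSO is an unlikely source. Yet 20 µl spread through roughly 50 ml of egg is only about 0.04 percent, which seems too little to explain that mortality. I wonder instead what concentration the embryo meets before it spreads.

At day 4 the yolk can still turn, and the embryo tends to ride at its highest point. Standing the egg blunt end up should therefore bring the embryo and its vessels just beneath the air sac, and several minutes in a tray gives them time to get there. DMSO crosses membranes readily and is denser than water, so the drop could arrive almost undiluted on the embryo. Laying the egg down afterwards would come too late. The no-injection eggs undergo the same movement without the drop, so their survival cannot distinguish this from intolerance of the total dose.

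My leading explanation is thus local injury caused by the egg's position during dosing. I am moderately confident, since I cannot see where these embryos actually sat. Corn oil would leave that geometry unchanged, could impede gas exchange over the vessels, and would alter delivery of the UV filter.

Before reformulating, I would repeat the same 20 µl with eggs randomized between the present upright routine and staying horizontal throughout, with drilled controls for both. In the horizontal group, candle to confirm that the embryo lies on top, away from the air sac, and inject through the blunt end without tipping the egg. Candle again the next day, since a local injury should mostly kill early. If horizontal dosing brings deaths near the control level, keep DMSO and change the handling. Only if both groups still die would I reduce the volume or change vehicle.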